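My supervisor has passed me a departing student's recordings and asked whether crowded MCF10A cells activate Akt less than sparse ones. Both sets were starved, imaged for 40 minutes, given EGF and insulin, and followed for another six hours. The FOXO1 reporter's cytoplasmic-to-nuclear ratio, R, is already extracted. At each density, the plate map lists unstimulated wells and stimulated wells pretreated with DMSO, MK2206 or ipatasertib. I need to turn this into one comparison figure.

My first instinct is to compare the half-hour peaks, but those would include export that Akt did not cause. With this treatment, specificity takes roughly an hour to emerge. A density effect before then might belong to another kinase, and zeroing the baselines would leave it in place.

So I will open the inhibitor wells first. I anticipate a temporary climb followed by sustained suppression, which is normal even with Akt fully blocked. For each drug and density, I will plot f(t) = ΔR_drug(t) / ΔR_DMSO(t), where ΔR is the population median change from baseline. All four curves must have settled near zero before my window starts. The one-hour guide has a narrow basis, so these wells get the final say.

If they support 90-360 minutes, my figure will show each cell's median over that span minus its 40-minute baseline median. I will trim dividing cells about 75 minutes ahead of their mitotic drop, verify that inhibited cells score near or below unstimulated ones, and rule out a ceiling before calling the densities equal.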